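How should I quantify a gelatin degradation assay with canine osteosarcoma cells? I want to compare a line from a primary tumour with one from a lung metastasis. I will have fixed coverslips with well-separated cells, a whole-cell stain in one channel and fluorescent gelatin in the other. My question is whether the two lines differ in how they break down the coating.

Degraded spots can lie both under cells and in the gaps between them, and the two counts need not move together. In a mouse melanoma line, the count in the gaps can shift much more. Whether dog cells do this is something to check on your own coverslips, because scoring only under cells would miss it and one combined count would conceal it.

Seed equal numbers for equal times, alongside a coated coverslip without cells. Threshold the cell stain and subtract its area from the field. For each line, calculate:

- Calculate 100 × cells with underlying spots ÷ all cells.
- Divide underlying spots by the number of degrading cells.
- Divide outside spots by cell-free area.

Should the third value differ, film both lines on that gelatin and test their serum-free conditioned medium by zymography and immunoblot before suggesting secretion. Protease on vesicles is one possible source, but tracks left by moving cells are another.

Report both compartments if outside spots exceed the cell-free coverslip. If they don't, under-cell counts cover the visible degradation.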